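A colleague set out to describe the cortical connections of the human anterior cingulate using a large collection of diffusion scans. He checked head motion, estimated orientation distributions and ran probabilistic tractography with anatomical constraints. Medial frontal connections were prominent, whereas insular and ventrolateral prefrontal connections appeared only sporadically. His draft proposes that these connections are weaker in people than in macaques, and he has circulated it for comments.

The species claim is premature, because this pipeline can miss the insular route in most people even with excellent scans. The sporadic connections are exactly those that cut across the cingulum, forceps minor and anterior thalamic radiation. Streamlines tend to follow these larger bundles, and anatomical constraints do nothing to rebalance the competing orientations.

He should view the distributions at that crossing. If they are mainly anterior–posterior, he should bring all participants into voxel and orientation correspondence and measure how much amplitude varies between people along a few hundred directions. He should then replace each native amplitude with F(v,d) / SD(v,d), where SD is the across-participant standard deviation at voxel v and direction d. Faint orientations that people share thereby gain weight. Only well-aligned white matter in the crossing should change, and tracking parameters should stay fixed.

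A credible recovery shifts probability toward medial–lateral directions, matches tracer anatomy and favors the lateral targets. The revision should present both analyses and acknowledge that the correction rests on a single cohort and remains untried with multi-tissue deconvolution.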